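A psychologist would naturally assume that a nature video leaves people unchanged. But watched alone in a dim room, it produces some detachment, possibly through passive absorption. Use it as the control for a procedure meant to induce detachment, and your procedure looks feeble.

Pharmacologists expect as little from PIR3.5, the inactive counterpart of the kinase inhibitor IPA-3. In some leukaemia lines it is the deadlier compound, and nobody knows why. Both controls generate the very response being measured.

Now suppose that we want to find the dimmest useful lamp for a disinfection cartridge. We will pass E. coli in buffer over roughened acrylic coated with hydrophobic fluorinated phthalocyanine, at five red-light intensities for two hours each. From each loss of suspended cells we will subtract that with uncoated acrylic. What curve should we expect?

Bare acrylic is our video, since it removes cells itself, probably by adhesion. Expect a curve shifted downward. At low intensity it may go negative, the control outdoing the treatment as PIR3.5 does, and we would buy a stronger lamp than necessary.

What the analogies cannot tell you is that this water-repelling coating can nearly abolish the bare surface's loss. We would be subtracting something our cartridge doesn't experience. That is known for just one strain and coating, so include darkness for both surfaces, and run everything in triplicate. At each intensity, plot the coated surface's gain in log reduction over darkness, minus the bare surface's gain.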